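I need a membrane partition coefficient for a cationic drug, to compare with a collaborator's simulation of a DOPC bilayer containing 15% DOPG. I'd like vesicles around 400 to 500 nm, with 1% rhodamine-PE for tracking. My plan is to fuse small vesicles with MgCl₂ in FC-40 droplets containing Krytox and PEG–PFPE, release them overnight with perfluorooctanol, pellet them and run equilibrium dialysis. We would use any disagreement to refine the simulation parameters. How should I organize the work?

First make sure that the experiment and the simulation describe the same membrane. Your preparation retains DOPC and rhodamine-PE only about a third as well as DOPG. Weighing out 15% DOPG therefore gives roughly 35% by calculation, and you could end up tuning the simulation to reproduce binding to a much more anionic surface.

1. Decide whether you need the larger size. Hydration and 100 nm extrusion cause no detectable shift in this mix, so use that route at the target ratio if small vesicles will do.

2. Otherwise, save some starting mix and take the rest through the entire preparation, including the last spin.

3. Analyze both samples by LC-MS/MS, with EquiSPLASH internal standards at 0.05 μg/mL per lipid. Zeta potential cannot replace this, since both extra DOPG and residual Krytox could make it more negative.

4. Divide each lipid's final standardized signal by its initial one. Divide those values by the one for DOPG to obtain the relative retentions, r. The dye's value will be rougher because it lacks a matched standard. If the ratios are unchanged, keep your recipe.

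5. If they have shifted, first try supplying more of the poorly retained lipids. For target fractions tᵢ, start with xᵢ = (tᵢ/rᵢ)/Σ(tⱼ/rⱼ). With r at one third for DOPC and dye, an 84:15:1 target calls for 252:15:3, or about 5.5% DOPG.

6. Make that batch as a pilot, leaving everything else fixed, and repeat the lipid analysis, because the formula assumes that retention stays the same when the mix changes.

7. Size and count the pilot. Less DOPG may mean less fusion and too few vesicles for dialysis. Even going from 30% to 15% starting DOPG roughly halves the count.

8. Run the dialysis on a batch with acceptable composition, size and yield, and have your collaborator simulate its measured ratio before changing any parameters.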